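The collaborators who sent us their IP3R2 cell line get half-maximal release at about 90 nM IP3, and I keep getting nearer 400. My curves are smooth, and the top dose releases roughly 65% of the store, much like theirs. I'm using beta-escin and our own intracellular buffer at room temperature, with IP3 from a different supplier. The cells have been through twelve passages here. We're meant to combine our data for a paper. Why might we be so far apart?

My first suspect is the buffer, especially free calcium and ATP. Both tune IP3 sensitivity and could shift the EC50 fourfold without changing maximal release. I'd check things in this order.

- Match their free calcium, ATP, magnesium and pH. IP3R2 is sensitized by ATP at submaximal IP3, and calcium buffered with EGTA is very sensitive to pH, so measure free calcium if you can.
- Check your IP3 stock. Confirm that it is the D-myo-1,4,5 isomer and that you allowed for counterions and water, then try a fresh vial.
- Match their temperature and permeabilization, including detergent exposure, washing and cell density, since these affect IP3 access and breakdown.
- Thaw an early passage. Falling receptor expression can reduce sensitivity before it lowers the maximum.

The quickest test is to get some of their buffer and IP3 and run all four combinations of theirs and yours on one day's cells, at their temperature. If all four remain near 400 nM, compare passages by blot and try their permeabilization method.

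Don't pool the raw EC50 values yet. Agree on one protocol and IP3 lot, and if an offset remains, report each lab's results relative to a shared reference, with lab included as a factor in the analysis.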